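Can one sign of success certify a whole treatment? When cultured cells receive three or more plasmids, a cell glowing with one reporter often fails to express the others. The reason is unknown. Treating all glowing cells as complete makes their average output look low, as happens whenever partial coverage is booked as full.

**Exercise**

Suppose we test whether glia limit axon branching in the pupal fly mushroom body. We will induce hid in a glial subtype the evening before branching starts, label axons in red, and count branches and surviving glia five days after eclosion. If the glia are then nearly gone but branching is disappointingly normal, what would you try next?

**Solution**

A single late count is being asked to certify the entire experiment. Targets not yet affected keep performing, which pulls the treated group towards the control. Adult loss is the glowing reporter here, and absence during branching is the unverified plasmid. Only the reasoning carries over, but it warns that a glial role could be missed.

Pupal T4 neurons give grounds for suspicion: hid may leave half their membrane signal more than two days after onset, and drivers with matching adult results differ widely before then. Glial timing needs its own test. Add membrane GFP to the targeted glia, and compare drivers, including one active a day and a half before branching. Image as branching begins, halfway through and as it ends, normalising to neuropil stain and controls of equal age. Repeat the branch counts with whichever driver leaves least glial material in that window without disrupting the lobes.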